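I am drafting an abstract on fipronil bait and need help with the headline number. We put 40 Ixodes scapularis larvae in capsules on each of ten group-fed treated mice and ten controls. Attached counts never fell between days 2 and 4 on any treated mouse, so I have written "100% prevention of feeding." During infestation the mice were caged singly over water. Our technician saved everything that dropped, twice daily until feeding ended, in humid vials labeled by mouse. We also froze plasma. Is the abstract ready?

Take out the 100% and open those vials. Unchanged attachment counts cannot show that nothing fed. Larvae you never saw may have engorged and left, while dead ones and late arrivals kept your totals up. That error favors the bait, and adding a caveat would not repair the claim.

First, sort each mouse's collection into flat and replete larvae. Check that all ten controls produced replete ones, and compare how many of the applied larvae you can account for in each group. Then compute 100 × (C − T) / C from the control mean (C) and treated mean (T) of replete larvae per mouse. That is your headline number.

Next, incubate the replete larvae for roughly eight weeks and apply the same formula to nymphs per mouse.

Finally, state how many treated mice let any larva finish, and base your uncertainty on mice as replicates. Assay every treated mouse's plasma for fipronil sulfone. With group feeding, all the survivors may trace to one animal that barely ate.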